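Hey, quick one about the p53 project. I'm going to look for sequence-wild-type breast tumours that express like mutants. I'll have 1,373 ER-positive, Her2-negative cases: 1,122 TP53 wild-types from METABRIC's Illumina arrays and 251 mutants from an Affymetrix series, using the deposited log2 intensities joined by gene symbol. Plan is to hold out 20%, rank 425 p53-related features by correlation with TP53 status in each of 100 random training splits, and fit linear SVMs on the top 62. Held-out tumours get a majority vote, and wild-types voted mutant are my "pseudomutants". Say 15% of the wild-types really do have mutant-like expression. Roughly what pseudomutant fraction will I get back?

On the face of it you'd get about 15%, or roughly 34 of your 224 held-out wild-types. But every wild-type is Illumina and every mutant is Affymetrix, so platform predicts the label perfectly. Probe differences often shift log2 intensities by whole units, swamping most TP53 effects. Your ranking will pick those genes, and the SVMs will learn the platform. Held-out tumours share the same confounding, so accuracy will look superb while mutant-like wild-types still get voted wild-type. Batch correction can't rescue this, because it would remove the TP53 difference too. Use METABRIC's own mutants, with both classes on one platform. As planned, you'll get close to 0% back.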